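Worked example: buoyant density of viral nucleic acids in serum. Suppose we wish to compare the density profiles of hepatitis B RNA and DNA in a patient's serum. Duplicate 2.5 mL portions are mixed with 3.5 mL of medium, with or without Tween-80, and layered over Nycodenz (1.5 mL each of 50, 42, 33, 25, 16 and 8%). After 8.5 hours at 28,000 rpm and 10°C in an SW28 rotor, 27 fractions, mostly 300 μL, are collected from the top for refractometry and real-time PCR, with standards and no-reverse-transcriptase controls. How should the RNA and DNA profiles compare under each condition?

I start with what carries each nucleic acid. Serum hepatitis B DNA is mostly in enveloped capsids, and the RNA is largely pregenomic RNA, or its remnants, in capsids that haven't completed reverse transcription. Protein and envelope dominate the mass of these particles, so exchanging RNA for DNA should barely change their density.

Could the gradient be so coarse that different carriers merely appear together? The six steps will smooth by diffusion, spanning roughly 1.04 to 1.27 g/mL over 9 mL, or about 0.008 g/mL per 300 μL fraction. Carriers would have to lie within roughly 0.02 g/mL to merge, and losing a lipid envelope should change density by more than that. Eight and a half hours at around 100,000 g should bring virions near their banding position and carry free capsids beyond them, even without complete equilibrium. I therefore expect adequate separation of enveloped and naked particles. Vesicles could overlap with virions, but detergent provides a second test, because unencapsidated vesicular RNA would not follow DNA into a capsid band.

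I also wonder whether Tween-80, a mild detergent, will remove the envelope. It can release hepatitis B cores, although completeness depends on concentration and exposure. Partial stripping would leave a light peak or shoulder in both profiles, so it would alter the proportion shifted without separating RNA from DNA.

I expect the RNA and DNA profiles to track each other under both conditions. Without detergent, they should peak in the same or adjacent fractions at the density of enveloped virions. With Tween-80, both should shift to denser, later fractions as capsids are released. Peak heights may differ, with RNA usually lower in an untreated patient, once the no-reverse-transcriptase controls have accounted for DNA carryover. That shared position and shift would support RNA being carried in enveloped, virion-like particles.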